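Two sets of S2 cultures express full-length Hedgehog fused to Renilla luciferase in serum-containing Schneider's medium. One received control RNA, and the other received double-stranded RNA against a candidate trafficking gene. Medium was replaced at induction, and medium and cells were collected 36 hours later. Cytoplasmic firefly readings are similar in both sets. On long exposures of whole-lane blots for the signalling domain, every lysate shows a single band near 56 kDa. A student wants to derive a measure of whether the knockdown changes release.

Begin with the molecules that produce light. The fusion is made as a precursor of about 80 kDa. It cleaves itself, using cholesterol as a reactant, to give a mature form of about 56 kDa that can be released.

1. Let U be the amount of cellular precursor, M the mature cellular protein and S the protein in the medium. Assume that both forms give the same activity per molecule, k, and that only mature protein leaves.

2. After background subtraction and scaling to whole sample volumes, medium activity is kS and lysate activity is k(M + U).

3. Dividing cancels k and gives the usual secretion ratio, R = S/(M + U).

4. Define the processed fraction as f = M/(M + U). Then R = f × S/M, so release relative to mature cellular protein is S/M = R/f.

5. Consider when f matters. S2 cells cannot synthesize sterols, and overexpressed Hedgehog can need more cholesterol than complete medium delivers. Precursor then accumulates in the endoplasmic reticulum. If it makes up half the lysate signal, R understates S/M twofold. Such cultures call for cholesterol supplementation before and during expression.

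6. Evaluate f here. Both sets show only the 56 kDa form, with nothing at 80 kDa even on long exposure. Processing is essentially complete, so U is negligible, f is approximately 1 and R already approximates S/M. There is no reason to supplement or to correct these readings.

7. Calculate R for each culture, then Q = R(knockdown)/R(control) within each independent experiment. Average log Q across experiments, calculate its confidence interval and transform back.

The student can use the existing measurements in the ordinary way. A Q reliably below 1 indicates that the knockdown reduces release relative to the mature Hedgehog in the cells, although it does not identify the transport step affected.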